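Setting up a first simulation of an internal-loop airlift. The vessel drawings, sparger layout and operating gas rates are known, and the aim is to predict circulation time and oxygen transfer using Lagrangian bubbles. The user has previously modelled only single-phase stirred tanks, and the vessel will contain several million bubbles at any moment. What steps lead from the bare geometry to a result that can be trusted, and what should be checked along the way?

Build the model in stages, validating holdup and circulation before adding oxygen. The main change from a stirred tank is that the bubbles drive all the flow, so two-way momentum coupling is essential.

Start with a transient simulation with roughly 100 cells across the vessel, at least ten across the narrowest flow passage, and a surface that lets gas escape. Inject at the real sparger positions, correcting gas flow to local pressure and temperature. Measure bubble size if possible. Otherwise, try 3 to 5 mm in water, smaller in salty media, with a deformable-bubble drag law such as Tomiyama's.

Several million bubbles are feasible on a modern GPU, so track them individually for one reference case. Parcels save time but can distort the coupling, and should be accepted only if they reproduce that case. If you use them in M-Star, set the third-law coupling exponent to 1 and check stability, since the usual default of 0.5 passes only part of their force to the liquid. Above roughly 10% holdup, consider an Eulerian two-fluid model.

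Once holdup levels off, confirm that gas outflow matches inflow and that the riser's excess holdup balances plausible loop losses. Average over at least ten circuits, timing them with tracers, then repeat with a finer grid and bubble sizes 25% either side.

Finally, add oxygen using local bubble area, a kL correlation and depth-dependent saturation. Compare holdup, circulation time and probe-lag-corrected kLa with measurements at two or three gas rates, or with Chisti's airlift correlations if the vessel is unbuilt. Check each separately, because kLa can look right while circulation is badly wrong.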